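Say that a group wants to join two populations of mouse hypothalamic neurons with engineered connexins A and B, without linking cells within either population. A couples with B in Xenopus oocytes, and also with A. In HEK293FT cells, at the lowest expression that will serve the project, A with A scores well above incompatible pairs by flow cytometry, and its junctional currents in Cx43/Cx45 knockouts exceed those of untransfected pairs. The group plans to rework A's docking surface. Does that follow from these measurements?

It does, as we can see by working out where each signal comes from.

1. A gap junction channel forms when a hemichannel in one cell docks with a hemichannel in its neighbour. Cells in the same population will carry the same variant, so the design requires A to dock with B while failing to dock with A.

2. An oocyte recording reports coupling in that host at the injected dose. A variant can self-couple there and yet show no detectable self-coupling in mammalian cells. Redesign for a mammalian project can therefore be premature when oocytes supply the only positive, so we ask what else supports this one.

3. In the flow assay, separate populations carry green-tagged or far-red-tagged connexin. Cells internalize docked channels and so acquire their neighbour's label. With doublets excluded, the docking score is S = 100 × dual-labelled cells / all labelled cells.

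4. Some cells register both colours without compatible docking. Incompatible pairs measure this background, S₀, usually about 1–3%. The evidence for self-docking is thus S(A with A) − S₀, which here is well above zero.

5. Docked channels that conduct let a voltage step in one cell drive current in the other, following I = G × ΔV, where G is junctional conductance and ΔV is the voltage between the cells. Untransfected knockout pairs show how much current flows without A. The A pairs exceed that, so A forms working junctions with itself.

6. Limiting expression would be an option if self-coupling appeared only above the level required. These measurements are already at the lowest useful level.

A therefore fails the requirement in step 1, in mammalian cells and at the expression the project needs. That conclusion stands without the oocyte recordings. The group should go ahead and redesign A's docking surface.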